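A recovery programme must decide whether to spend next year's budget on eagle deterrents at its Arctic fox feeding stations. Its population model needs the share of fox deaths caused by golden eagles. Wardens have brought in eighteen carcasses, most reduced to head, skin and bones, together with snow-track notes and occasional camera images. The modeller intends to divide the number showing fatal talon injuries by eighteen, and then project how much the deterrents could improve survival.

Consider how a carcass reaches the table. An eagle grips the fox, and the punctures bleed. The fox may bite back and retain feathers. Eagles and corvids then feed, and within hours the wounded tissue may be gone.

If eagles killed E foxes, and a fraction q still show wounds that bled, the expected wound count is qE. Feeding lowers q, so the proposed calculation tends to undervalue deterrents. No dependable estimate of q exists. We therefore need evidence that outlasts feeding, and the steps follow from that.

1. Jaws shelter their contents, so start there, before further handling. Note whether they are closed, which makes later entry less likely. Search the teeth, cheeks, tongue and throat. Photograph feathers in place, lift them with clean forceps and store them dry, apart from those found nearby. Keep foreign hair, although its value is untested.
2. Skinning can contaminate wounds, so swab their margins for DNA first. Then skin the head, neck and forequarters, searching the nape, shoulders and underside of loose skin for punctures with hemorrhage. Paired canine marks with crushing suggest a mammal.
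3. An eagle need not pierce the skull, so inspect it without treating an intact one as an exclusion.
4. Feeding eagles can sever ribs, so look for tooth marks before inferring a mammal. Either way, ribs reveal only who fed.
5. Foxes eat birds and corvids shed feathers, so obtain specialist or DNA identification.

Let A count foxes with talon wounds that bled. Let P count the others with eagle feathers in the mouth and no indication of another killer. Those with only feeding signs remain undetermined, since an empty mouth excludes nothing.

Run the model with both A/18 and (A + P)/18, and report whether the decision changes. The second figure is not an upper limit. These signs have unknown error rates, so check the assignments against tracks, signs of struggle and images.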